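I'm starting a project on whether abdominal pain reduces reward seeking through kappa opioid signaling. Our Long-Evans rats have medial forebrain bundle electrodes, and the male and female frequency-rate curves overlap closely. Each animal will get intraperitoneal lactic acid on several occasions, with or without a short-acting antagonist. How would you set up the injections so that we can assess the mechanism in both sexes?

Find a working acid concentration for each sex before introducing the antagonist. Start low in a few animals and increase until maximal response rate falls partway, by similar amounts in males and females. Between exposures, insist on a return to the rate recorded before any acid.

Overlapping baselines can conceal very different sensitivities. Among Fischer 344 rats, females need around 1.8% where males need 5.4%, and one exposure to the latter may nearly silence females and leave deficits two weeks on. The evidence is narrow and reports elsewhere conflict, so let your own pilot establish whether Long-Evans rats differ at all.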